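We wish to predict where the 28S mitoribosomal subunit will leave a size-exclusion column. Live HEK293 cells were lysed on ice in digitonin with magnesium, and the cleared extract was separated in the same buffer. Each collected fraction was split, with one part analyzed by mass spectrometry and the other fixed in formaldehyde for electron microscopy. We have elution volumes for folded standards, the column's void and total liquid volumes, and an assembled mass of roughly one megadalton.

Calibrate with the folded standards and place the subunit by its assembled size. The justification follows from what actually travels through the column.

A column sorts whatever particles survive extraction. When fixed cells are dissolved in SDS, those particles are only the covalently joined pieces. Matrix complexes such as this one can then emerge as monomers despite heavy fixation, and crosslinking must be verified compartment by compartment. Here, extraction and separation used cold digitonin with magnesium, which preserves noncovalent contacts. Formaldehyde was added after elution and cannot have influenced it. The ordinary calculation applies.

Let V0 be the liquid volume outside the beads and Vt the total liquid volume. The pores then hold Vt − V0. A particle able to enter a fraction K of that space elutes at

Ve = V0 + K(Vt − V0).

Rearranging gives K = (Ve − V0)/(Vt − V0), which we calculate for each standard.

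Larger particles enter less of the pore space. For similarly shaped particles within the resolving range, K falls approximately linearly with the logarithm of mass M, so we fit

K = a − b log10(M).

With masses in kilodaltons, the subunit has M of about 1,000, and its predicted volume is

Ve = V0 + (a − 3b)(Vt − V0).

Confirm that this lies within the calibrated range and clear of the void. To find the tube, subtract the volume at which collection began, divide by the fraction volume and round up. Allow neighboring tubes as well, because an elongated particle containing RNA will not behave exactly like a globular protein.

Finally, overlay the 28S protein profiles and calculate their median pairwise Pearson correlation. A high value with a shared peak near the prediction supports an assembled subunit. An earlier peak shared with large-subunit proteins suggests whole mitoribosomes. Take the fractions under the 28S peak to the microscope.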